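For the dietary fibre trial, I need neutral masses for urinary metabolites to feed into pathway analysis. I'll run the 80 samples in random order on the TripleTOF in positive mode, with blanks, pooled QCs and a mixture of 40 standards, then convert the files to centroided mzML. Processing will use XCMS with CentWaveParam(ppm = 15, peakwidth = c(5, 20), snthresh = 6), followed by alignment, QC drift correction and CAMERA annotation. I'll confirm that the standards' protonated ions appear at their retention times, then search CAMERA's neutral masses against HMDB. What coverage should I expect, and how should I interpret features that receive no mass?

Urine should give me several thousand features, but CAMERA generally needs at least two related ions, such as the protonated and sodiated forms, to infer a neutral mass. An isotope peak establishes charge without identifying the adduct. My rough guess is that 20 to 40% of features will receive a mass, collapsing to some hundreds of compounds. A blank therefore usually means that no partner ion was found and grouped, and the feature may be a perfectly good protonated metabolite.

That loss won't be random. If a sodium adduct is 5% as intense as its parent, the compound must be about twenty times above the detection threshold for both to appear. My call also inherits centWave's default prefilter, which requires three scans at an intensity of 100 or more. Depending on the conversion, weak TripleTOF peaks can fall around that level, so a parent at 1,000 counts could survive while its adduct at 50 disappears, regardless of snthresh. Pathway analysis could then favour abundant compounds that readily form adducts. All 40 standards could pass my check meanwhile, since finding a protonated ion doesn't show that CAMERA assigned it a mass.

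The other settings concern me less. A 15 ppm tolerance is reasonable for this instrument, and widths of 5 to 20 seconds suit typical UHPLC peaks. Randomisation and pooled QCs should handle drift. Positive mode will underrepresent some acidic fibre metabolites, but that limits scope rather than explaining missing annotations.

Before processing the batch, I'll compare the default prefilter with c(3, 10) on a few pooled QCs and blanks, keeping the lower setting if it recovers reproducible peaks absent from the blanks. I'll also retain unassigned monoisotopic features that pass QC, searching singly charged ones as presumed [M+H]+ by subtracting 1.0073. Those masses will be flagged as provisional, so I can see which pathway results depend on them.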